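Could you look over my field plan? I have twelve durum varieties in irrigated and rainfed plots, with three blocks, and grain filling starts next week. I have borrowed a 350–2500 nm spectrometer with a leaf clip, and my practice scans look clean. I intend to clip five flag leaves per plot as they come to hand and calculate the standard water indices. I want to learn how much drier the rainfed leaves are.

The most important change is to control which face you scan. The lower face tends to reflect more near-infrared light and less around 1600 nm, which inflates (R860 − R1600)/(R860 + R1600), where R is reflectance. The gap can rival your irrigation effect. It probably comes from structure or dry matter, since the strong water bands near 1400 and 1900 nm make the upper face look wetter instead.

Scan each leaf on both faces and label the files. Plot mean lower-minus-upper reflectance against wavelength for each regime to see which indices are exposed. For each index, fit face, regime and their interaction, including variety and accounting for block, plot and leaf. Avoid a single correction, because the gap can change with watering.

Keep measures that respond to regime without responding to face. Equivalent water thickness, obtained by fitting the PROSPECT leaf model, is your best candidate. The 1600 nm indices remain useful on one fixed face.

These patterns rest on limited evidence, so validate a subset against (fresh mass − dry mass)/area.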